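Anyone extracting DNA from dried blood would assume that longer lysis releases more. Yet a night in hot guanidine thiocyanate can make scarce malaria parasite DNA undetectable, while human DNA recovery improves. Nobody knows why. A helpful treatment can be overdone, and two things receiving it needn't respond alike.

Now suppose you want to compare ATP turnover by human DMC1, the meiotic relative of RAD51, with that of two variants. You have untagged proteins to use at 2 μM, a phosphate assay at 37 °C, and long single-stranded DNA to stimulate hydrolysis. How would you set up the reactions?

You too must choose how much of something helpful to supply, and output can fall beyond a best amount. DNA dose corresponds to lysis time, and your proteins to the two kinds of extracted DNA. If wild type suffers most from excess, you'll call a slow variant normal.

That happens with human RAD51. Its ATPase rate peaks and then declines as DNA increases, until wild type can match a variant with little over half its peak turnover. DMC1 may simply plateau, so find out.

Start at three nucleotides per protomer, here 6 μM. With 1 mM ATP, test every protein at ratios of 0, 1, 2, 3, 4, 6, 10 and 30, and compare rates where wild type is highest. A peak shifted toward more DNA suggests impaired binding or assembly. A lower peak in the same place argues against weak binding.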